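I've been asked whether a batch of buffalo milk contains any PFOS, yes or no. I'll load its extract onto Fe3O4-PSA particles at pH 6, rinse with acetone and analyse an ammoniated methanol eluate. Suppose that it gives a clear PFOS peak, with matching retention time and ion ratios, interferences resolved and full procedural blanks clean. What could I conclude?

I'd be judging a whole sample after discarding part of it, which understates anything that leaves with the waste. Spinning debris out of worm extracts does this to membrane-bound proteins.

Here the loss is probably large. These amine-coated particles release long-chain PFAS into plain acetone within 30 seconds, so the basic eluate probably has just the remainder. For a concentration, or a trustworthy negative, the acetone would be the fraction to send.

But my supposed result is positive, and my question is only about presence. Losing PFOS cannot create a confirmed peak. I would report that the milk contains PFOS, with no further extraction.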